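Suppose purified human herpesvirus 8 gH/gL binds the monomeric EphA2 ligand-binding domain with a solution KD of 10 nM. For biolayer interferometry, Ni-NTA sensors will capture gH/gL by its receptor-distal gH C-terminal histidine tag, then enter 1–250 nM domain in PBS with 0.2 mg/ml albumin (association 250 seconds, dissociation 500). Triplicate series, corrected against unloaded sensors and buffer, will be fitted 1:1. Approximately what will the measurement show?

The first consideration is what capture does to gH/gL besides holding it. Shifting the affinity tenfold would require about 1.4 kcal/mol of binding energy, through obstruction or distortion of the site. Here the attachment is a single tag remote from the receptor-binding end, with no chemical coupling or acidic immobilization step, and it roughly mimics the natural membrane anchorage. Any inaccessible molecules would mainly lower the amplitude. Because the EphA2 domain is monomeric, surface crowding also provides no avidity. A large orientation effect is therefore unlikely.

The nickel surface could also bind the analyte or slowly release gH/gL. Nothing stated gives the domain a histidine tag, and weak background binding is covered by the unloaded sensors. PBS contains no chelator or imidazole. Albumin can bind nickel, but at about 3 µM it should displace little captured protein and mainly limits adsorptive loss of dilute analyte. Slow ligand loss is corrected by a loaded sensor in buffer, and the remaining drift would have to rival the true dissociation signal to matter.

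The dipping times must also reveal enough of the kinetics. For a rough association rate constant of 10^5 to 10^6 per molar per second, a 10 nM KD implies a dissociation rate of 0.001 to 0.01 per second. About 40% to over 99% of the complex would then dissociate in 500 seconds, well above ordinary drift. The lowest concentrations may not equilibrate in 250 seconds, but a kinetic fit does not require that, and the series spans about 9% to 96% equilibrium occupancy.

The measurement should show concentration-dependent, saturable, reversible binding that fits a 1:1 model with a KD near 10 nM, plausibly within two- to threefold. The 1 nM trace will be weak, and the 250 nM trace will approach saturation.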